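Taking one thing out of a system often disturbs another, and the first gets all the credit. I have just read two examples.

Alanine substitutions intended to block a protein's phosphorylation can also weaken partner binding nearby, probably by changing residues that the partner touches. Small losses accumulate across binding motifs, and phosphorylation looks more necessary than it is.

Detergent removes lipids from fixed brain and nearly abolishes MRI contrast between grey and white matter. But the tissue also swells and can lose iron, so the lipids' share is probably overstated. Only the reasoning error is shared.

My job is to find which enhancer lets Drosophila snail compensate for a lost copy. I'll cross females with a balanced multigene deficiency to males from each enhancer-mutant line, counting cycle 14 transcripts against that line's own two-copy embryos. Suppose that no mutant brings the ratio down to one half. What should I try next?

Double mutants are tempting, but my deficiency is another blunt tool whose side effects I would be calling compensation. The mother's missing genes are my equivalent of weakened binding or swelling. For snail, deficiency mothers can push zygotic expression up, probably via the egg, so I could dismiss a mutation that really abolishes compensation.

Before building anything, I'll repeat the normal line and key mutants in both directions. My main ratios will come from deficiency fathers and each line's own females, matching the controls' mothers. I'll bootstrap those ratios and look again for one near 0.5.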